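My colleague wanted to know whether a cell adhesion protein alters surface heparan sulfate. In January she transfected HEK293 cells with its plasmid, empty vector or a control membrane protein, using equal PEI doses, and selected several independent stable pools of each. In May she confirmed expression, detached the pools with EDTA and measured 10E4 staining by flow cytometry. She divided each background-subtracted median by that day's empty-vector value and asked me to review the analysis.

Most people would compare the test pools directly with both controls, and here that is right. The comparison can mislead shortly after transfection, when PEI has depleted surface heparan sulfate and a protein that slows the loss seems to increase it. That situation calls for untreated cells and a second, nondepleting reagent. Her pools last met PEI four months before staining, and their proteoglycans have long since been replaced. She should keep her analysis, summarize the log ratios across independent pools with a confidence interval, and read any difference as a change in resting staining.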